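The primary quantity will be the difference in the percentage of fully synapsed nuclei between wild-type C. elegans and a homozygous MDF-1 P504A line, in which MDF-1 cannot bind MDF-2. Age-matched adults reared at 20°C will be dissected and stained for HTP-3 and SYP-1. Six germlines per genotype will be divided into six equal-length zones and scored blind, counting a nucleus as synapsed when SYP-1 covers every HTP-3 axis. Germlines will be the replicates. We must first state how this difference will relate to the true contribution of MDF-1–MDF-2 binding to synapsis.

Each scored nucleus arises by mitosis at the distal tip, enters meiosis, assembles HTP-3 axes, loads SYP-1 and travels proximally until it dies or becomes an oocyte.

At the source, a weakened spindle checkpoint could allow aneuploid nuclei whose unpartnered chromosomes mimic a synapsis defect. To explain a deficit of, say, 20 percentage points, roughly one nucleus in five would need such an error. Unstressed worm germline mitoses at 20°C depend fairly little on the checkpoint, so this is probably a small contribution in otherwise healthy gonads. Grossly uneven nuclear sizes would be a warning.

During transit, a different mitotic zone length could shift meiotic entry relative to the equal-length zones. This could appreciably affect the zone where synapsis rises steeply, but would barely affect the mid-pachytene plateau, where wild type is almost fully synapsed.

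Near the exit, apoptosis can remove unsynapsed nuclei, and the mutant may cull them less effectively. However, wild type has very few to remove, and death occurs mainly in late pachytene, after the informative zones. Any culling in the mutant would modestly shrink the deficit in the last zones.

The wild-type minus mutant difference should therefore be a reasonable estimate of the contribution of MDF-1–MDF-2 binding to complete synapsis, taking the mutation as specific to that interaction. It should be reported by zone, with mid-pachytene giving the cleanest comparison. An early gap that closes suggests delay, whereas a persistent gap indicates incomplete synapsis.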